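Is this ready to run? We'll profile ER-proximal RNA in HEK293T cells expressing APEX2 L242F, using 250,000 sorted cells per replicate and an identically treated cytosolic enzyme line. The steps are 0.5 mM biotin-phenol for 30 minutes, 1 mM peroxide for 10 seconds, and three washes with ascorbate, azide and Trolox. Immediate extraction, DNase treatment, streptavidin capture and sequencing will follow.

People often fear that labeling will continue during lysis, but your three quenching washes cover that. My hesitation is over a number that entered the protocol when it served another purpose. A working concentration is only known to be adequate for the target it was developed on, and with a new target it can leave much of the attainable signal uncollected.

Your probe and its dose both come from proteomics. They serve for RNA when cells are plentiful, but with a limited sorted sample you risk thin libraries, in which real ER transcripts miss the enrichment cutoff.

I would make one change before starting, which is to use 5 mM biotin-aniline. The customary 0.5 mM holds RNA yield down, and either probe recovers more at 5 mM. With biotin-phenol, however, the gain comes with substantially more off-target RNA, whereas biotin-aniline shows no evident loss of specificity, perhaps because its radicals are shorter-lived. Cells tolerate the concentrated probe itself well.

Load both lines for 30 minutes at 37°C, and leave the pulse and washes as written. Before sequencing, run RT-qPCR on input and captured RNA for a secretory mRNA and XIST, since a protein blot would steer you toward the wrong probe. Proceed with the 5 mM biotin-aniline samples once the secretory message shows good recovery and clear enrichment over XIST.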